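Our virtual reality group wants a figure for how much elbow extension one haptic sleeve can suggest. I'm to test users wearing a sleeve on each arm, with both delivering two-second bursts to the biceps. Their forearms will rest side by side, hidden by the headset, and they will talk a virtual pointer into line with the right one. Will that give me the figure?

The second sleeve might interfere. In young men with hidden, still, parallel forearms, prolonged left biceps vibration trims the right arm's vibration illusion by about 2–3°, roughly a fifth, even using a pointer. Rotating the left forearm outward to perpendicular, equally elevated, removes most of that.

This isn't established for short bursts, so I'll compare left sleeve on and off in our planned posture, always driving the right. I'll use rested, randomised trials within users, with enough users to resolve 2°. If the scores differ, I'll turn the left forearm out and recheck.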